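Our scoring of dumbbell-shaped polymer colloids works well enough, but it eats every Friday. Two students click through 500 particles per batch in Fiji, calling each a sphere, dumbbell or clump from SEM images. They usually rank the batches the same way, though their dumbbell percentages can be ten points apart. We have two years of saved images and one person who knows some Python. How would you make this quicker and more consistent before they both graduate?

I'd have a script outline and classify the particles, leaving people to review only the doubtful ones. First, though, settle the ten point gap. Since the students rank batches alike, they probably just draw the class boundaries differently.

1. Have both independently label the same 300 or so particles from several batches, then resolve their disagreements. Write a one page guide with pictures covering shallow necks, touching spheres and particles cut by the frame, and decide how clumps count in the total.
2. Have them extend this to about 1,000 to 1,500 agreed labels spanning good and poor batches. This is the part that must happen before they leave. Any saved Fiji click coordinates will give you a head start.
3. Use scikit-image to crop the information bar, smooth, threshold and measure each object's area, aspect ratio, circularity and solidity. Avoid watershed splitting, which cuts dumbbells in half.
4. Train a random forest in scikit-learn on those measurements. Test it on whole batches excluded from training, aiming for dumbbell percentages within about five points of the consensus. Counting 500 particles already carries up to about four points of sampling uncertainty at 95% confidence.
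5. Make the script save counts, colour coded overlays and a gallery of uncertain objects. Run it alongside manual scoring for three or four Fridays, then switch to brief reviews and rescore the archive.

Expect a few weeks of part time work. If thresholding fails because of bright rims or uneven backgrounds, use ilastik or Fiji's Trainable Weka Segmentation for the outlines. If your Python person is short of time, a Fiji macro using Analyze Particles with size and shape cutoffs may be enough, and is easier to hand over.

The hardest distinction will be a true dumbbell versus two touching spheres. Depositing a more dilute sample on plasma cleaned silicon, with fixed magnification and detector settings, often helps more than a cleverer classifier.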